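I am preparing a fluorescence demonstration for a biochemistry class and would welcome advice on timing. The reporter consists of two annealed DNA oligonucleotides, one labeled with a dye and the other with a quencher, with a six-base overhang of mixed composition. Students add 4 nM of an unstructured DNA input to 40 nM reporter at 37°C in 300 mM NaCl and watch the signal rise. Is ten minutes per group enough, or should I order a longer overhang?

Keep your design. Six bases would be too few for speed if the input had to displace DNA from PNA, where rates keep rising through ten toehold bases and only approach 10⁵ M⁻¹s⁻¹. Both of your reporter strands are DNA, so the usual saturation near six bases and 10⁶ M⁻¹s⁻¹ applies.

At reporter concentration R = 40 nM, the time to 90% signal is 2.3/(kR), or about one minute. Ten minutes accommodates a severalfold slower reaction. Have students start recording immediately after mixing and read every few seconds.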